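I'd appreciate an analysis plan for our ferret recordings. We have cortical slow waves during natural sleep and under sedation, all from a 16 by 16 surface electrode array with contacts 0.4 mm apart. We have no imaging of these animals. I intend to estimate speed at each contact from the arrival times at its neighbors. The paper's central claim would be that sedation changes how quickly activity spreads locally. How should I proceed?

The standard approach is to compare median speeds on the shared array, but a shared grid doesn't guarantee the same order at another spacing. In calcium imaging of anesthetized mice, coarsening can swap the faster condition and make waves look more planar. The evidence is thin, and for ferret electrodes it is a possibility to test.

Analyze every contact, then every second and every third, giving 0.4, 0.8 and 1.2 mm. Detect and cluster waves anew each time, rescaling the clustering parameters. Take speed as the reciprocal of the arrival-time gradient's magnitude. For each state, plot speed, planarity, wave count and interwave interval against pitch, using both phase crossings and local minima as detectors.

If the difference drifts, simulate plane waves of known speed with your sampling rate and each state's noise. Reproducing the drift suggests timing noise, while failing to favors real fine structure.

Even stable curves leave everything below 0.4 mm untested. Since local speed is your central claim, collect denser recordings, add them to the series without presuming them truest, and state where the ranking holds.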